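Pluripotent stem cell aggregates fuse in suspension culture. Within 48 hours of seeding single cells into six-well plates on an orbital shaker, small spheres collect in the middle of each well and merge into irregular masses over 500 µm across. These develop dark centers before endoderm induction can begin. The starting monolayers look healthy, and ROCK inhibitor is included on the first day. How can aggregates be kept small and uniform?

Your shaker is most likely too slow for its orbit and the fill volume. Gentle swirling sweeps spheres into the center, where they sit together and fuse, and the dark cores follow from poor oxygen supply. Start with 5.5 mL per well at about 100 rpm on a 19 to 25 mm orbit, using ultra-low-attachment plates. Smaller orbits need higher speeds.

I would work through the causes in this order:

- Mixing is too weak. Compare 95, 105 and 115 rpm at a fixed volume, and choose the lowest speed that keeps spheres separate. Some central gathering is normal, but a stationary pile is trouble. Tiny spheres and increasing debris mean you have gone too fast.
- The seed is too dense or clumpy. Pass cells through a 40 µm strainer and compare 0.5 and 1 million per mL, starting from monolayers at 70 to 80% confluence.
- Dying cells are releasing sticky DNA. Stringy material is the giveaway. Shorten dissociation, pipette gently and keep 10 µM Y-27632 for the full first 24 hours. DNase I at 10 to 20 µg/mL during harvest can help.
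- Plates are standing still too long. Settled spheres stick quickly, so feed one plate at a time, disperse them gently and return it within five minutes. Check that the shaker keeps running overnight.

The quickest way to distinguish these is to photograph wells at seeding and at 6, 24 and 48 hours. Early ragged clumps implicate dissociation or cell death, whereas neat spheres that later form dumbbells implicate mixing or pauses. Aim for 150 to 250 µm, and begin induction as soon as they get there, even at 24 hours. Discard masses with dark centers, because they differentiate unevenly.

If fusion persists, form aggregates overnight in microwells at 500 to 1,000 cells each, then transfer them to the shaker. For larger batches, a 30 mL spinner at around 60 rpm is a good alternative.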